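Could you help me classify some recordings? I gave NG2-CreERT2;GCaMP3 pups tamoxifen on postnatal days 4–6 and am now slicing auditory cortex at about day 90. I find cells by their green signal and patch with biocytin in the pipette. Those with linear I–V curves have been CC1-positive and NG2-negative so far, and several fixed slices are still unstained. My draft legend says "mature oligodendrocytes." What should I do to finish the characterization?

Change the legend first, because these are most likely differentiating cells that have not made myelin. Oligodendrocytes acquire a linear curve and CC1+/NG2− staining before they form sheaths. In your line, GCaMP3 also dims as they mature, so searching for green somata steers you toward earlier stages. Even at day 90, you may have patched almost no myelinating cells.

Here is how to find out.

1. Keep filling every cell, and stain the remaining slices for myelin basic protein (MBP) alongside CC1 and NG2. Divide the markers among cells if you run short of channels.
2. Help the antibodies reach the fills by using 1% Triton and four nights in primary antibody. Trust an MBP-negative cell only when myelin beside it stains at the same depth.
3. Collect confocal sections about 0.3 µm apart and examine them individually. A projection can superimpose unrelated myelin on your cell.
4. Score NG2+/CC1− cells with rectifying curves and sodium currents as precursors. Score CC1+/NG2− cells with linear curves and ramified, MBP-negative branches as premyelinating. Score a cell as myelinating whenever its filled processes continue into MBP+ sheaths, whatever you expected.
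5. Where you have no MBP or sheath evidence, write "differentiating (putatively premyelinating) oligodendrocytes, selected by live GCaMP3 fluorescence."
6. Amplify the reporter with anti-GFP in fixed sections and compare the stages you see with those you patched. Myelinating cells that appear only after amplification would support a selection bias.

That last check matters because the dimming has not been quantified and its mechanism is unknown. Also, if none of your n cells is MBP+, the 95% upper bound on the positive fraction is still about 3/n, or higher if cells cluster within mice.

Your recordings cannot show that the cortex lacks myelinating cells. To patch those, use a reporter verified to stay bright in them.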